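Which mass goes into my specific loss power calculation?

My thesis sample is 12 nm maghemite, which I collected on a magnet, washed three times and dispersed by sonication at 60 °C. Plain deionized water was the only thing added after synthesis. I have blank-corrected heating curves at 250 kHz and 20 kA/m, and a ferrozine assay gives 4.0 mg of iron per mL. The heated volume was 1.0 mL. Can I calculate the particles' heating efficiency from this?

Use your ferrozine value and divide the heating power by 0.0040 g of iron. Get that power from sample heat capacity × dT/dt, allowing for heat loss. Multiply the result by about 0.70 if you want watts per gram of oxide, and state the field amplitude and frequency.

Total iron misleads when a treatment such as warm, concentrated citric acid etches particles into dissolved complexes and tiny fragments that hardly heat. Your washed particles were dispersed in water alone, so essentially all the iron should still be in magnetic cores, and the usual calculation applies.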